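Dear student,

When an instrument adds together things that behave differently, one can erase the evidence of another. Immunologists meet this when they remove dendritic cells from inflamed mouse lungs. The conventional subset falls, an inflammatory subset expands, and the overall count suggests that nothing worked until the two are counted apart.

RNA researchers can miss faster splicing in much the same way. They expect it to slope the treated-to-control signal along an intron, but chromatin samples can give a level line, probably because introns already cut out remain in the preparation and slope the other way.

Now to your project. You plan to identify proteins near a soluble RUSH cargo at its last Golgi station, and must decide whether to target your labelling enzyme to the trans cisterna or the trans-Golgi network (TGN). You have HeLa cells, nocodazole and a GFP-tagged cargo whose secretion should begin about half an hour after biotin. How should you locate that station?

When secretion starts, your molecules will be at different stages of the journey, and a readout that sums them will understate how far the leaders have gone. Cargo in the first cisterna, probably fed continuously by the ER, is your counterpart of the expanding subset. It could offset TGN cargo and persuade you to put the enzyme one compartment too early.

Fluorescence that settles at the trans-Golgi at 25–40 minutes can really be the average of cis and TGN pools. Groups have had differing results, so find out for yourself before targeting anything. Image ministacks against GM130, galactosyltransferase and TGN46 for at least 60 minutes, asking whether cargo passes the middle marker as the ER empties. Take plateau samples for immunogold electron microscopy, and score more than 15 stacks compartment by compartment. Add a site for furin, which cuts mainly in the TGN, and compare lysate with medium by immunoblot. Choose the TGN if cargo reaches it late, gold accumulates there early, and only cleaved protein is secreted.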